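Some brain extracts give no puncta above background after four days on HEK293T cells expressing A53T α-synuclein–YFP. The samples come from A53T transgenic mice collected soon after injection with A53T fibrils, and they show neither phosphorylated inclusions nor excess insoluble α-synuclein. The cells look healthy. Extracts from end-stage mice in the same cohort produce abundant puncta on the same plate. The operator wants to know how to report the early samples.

Report them as having no detectable seeding at the amount tested. A sequence-matched reporter becomes suspect when it misses brain known to contain aggregates. This can happen with E46K seeds from E46K mice, perhaps because cell division outruns their growth, and it calls for a full-length E46K,A53T reporter. Here, the end-stage extracts show that the existing line detects this cohort's brain-derived seeds in dividing cells. Keep the A53T reporter and score the wells against control-inoculated brain in the normal way. No new construct is needed.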